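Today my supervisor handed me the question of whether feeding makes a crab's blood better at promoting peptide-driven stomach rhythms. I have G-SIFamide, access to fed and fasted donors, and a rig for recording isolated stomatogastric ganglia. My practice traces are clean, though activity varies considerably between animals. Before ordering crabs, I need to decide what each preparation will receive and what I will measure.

That variability tempts me to use each ganglion as its own control. However, once it has seen peptide in hemolymph, I should expect most of its gastric mill response to be gone for hours. Could I verify recovery? Pyloric acceleration persists regardless, and 1 μM peptide in saline seldom starts the gastric mill even in fresh tissue. Neither check would warn me.

So I must order enough animals for two independent groups and draw lots for hemolymph type. Donors will have eaten an hour earlier or fasted for at least a day. My 1 μM saline control can safely come first. After washing for 60–90 minutes, I will give 15 minutes of plain hemolymph and 15 minutes with 1 μM peptide. That ends the ganglion's contribution.

I will look for inferior cardiac bursts lasting at least a second, together with pyloric pauses and coordinated gastric firing, allowing dorsal gastric timing to wander. Each preparation yields one rhythmic fraction and one long-burst count. The feeding effect itself is not firmly established, so I will report its uncertainty across ganglia.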